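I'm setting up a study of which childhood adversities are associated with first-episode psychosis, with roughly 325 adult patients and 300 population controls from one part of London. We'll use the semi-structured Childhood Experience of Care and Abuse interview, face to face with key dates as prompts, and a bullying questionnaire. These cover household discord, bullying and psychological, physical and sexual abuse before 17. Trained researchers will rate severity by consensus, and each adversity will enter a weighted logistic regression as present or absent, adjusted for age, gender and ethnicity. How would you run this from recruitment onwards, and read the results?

Recruitment should identify all new cases through regular checks of local services, with interviews once patients are stable. Controls should come from the same catchment and age range, ideally through address or general practice lists, and be screened for psychosis. The invitation does more than recruit, since mentioning abuse can attract or deter exposed people, so its wording should be neutral. Weights restore the population's demographic mix but cannot correct that self-selection.

The interview can also shape what it records. Distress, delusions or a search for explanations may colour patients' accounts, while face-to-face questioning may inhibit disclosure in either group. To create an odds ratio of two from nothing, at 20% true exposure, reporting would have to reach about 33% in patients alone. Concrete examples, date prompts and consensus ratings make so large a distortion unlikely, although smaller associations are more vulnerable, particularly from the bullying questionnaire. Interviews should be private, with support and safeguarding arranged, and raters should see accounts stripped of diagnostic clues.

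Coding each adversity as present or absent merges severities, and because adversities cluster, each estimate will carry some of the others' association. This is acceptable for asking which are associated with psychosis. The threshold should be fixed beforehand, for example at moderate or marked severity, with secondary analyses of severity, cumulative count and mutual adjustment. Events after symptom onset should be excluded, and family psychiatric history and childhood social class examined in sensitivity analyses.

Run this way, the design is sound. Most adversities will probably be more common in patients, with odds ratios of very roughly 1.5 to 4 and wider intervals for rarer ones such as sexual abuse. Each should be reported with its prevalence in both groups and read as an adjusted association. Overlapping estimates should not be ranked, and none alone establishes a specific cause.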